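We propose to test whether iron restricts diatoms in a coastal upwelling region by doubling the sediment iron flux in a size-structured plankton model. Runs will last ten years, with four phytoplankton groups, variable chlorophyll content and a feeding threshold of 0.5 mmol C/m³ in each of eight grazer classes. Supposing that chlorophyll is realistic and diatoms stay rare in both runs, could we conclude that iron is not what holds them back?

Review: Both runs inherit an assumption that treats unlike competitors alike, by sparing them from consumption below the same abundance. An assumption of that kind can decide the winner before any treatment is applied, probably because it shields the most efficient competitor from its main loss. Here the uniform threshold may let cyanobacteria keep enough biomass to take up the nutrients, extra iron included. Diatoms would then stay rare, and you could dismiss a limitation that is real at sea.

The conclusion therefore wouldn't follow. A refuge common to all grazers can by itself leave diatoms the scarcest group, despite upwelling and believable chlorophyll, and moving it between 0.25 and 1 mmol C/m³ is no cure. Only size-dependent thresholds are known to let diatoms dominate the coast, and that scaling still awaits experimental confirmation.

Please set each threshold to 0.012·V^0.27 mmol C/m³, with V the grazer's volume in µm³. Check baseline group biomass against local transects, then run the iron comparison with coefficients of both 0.012 and 0.025.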